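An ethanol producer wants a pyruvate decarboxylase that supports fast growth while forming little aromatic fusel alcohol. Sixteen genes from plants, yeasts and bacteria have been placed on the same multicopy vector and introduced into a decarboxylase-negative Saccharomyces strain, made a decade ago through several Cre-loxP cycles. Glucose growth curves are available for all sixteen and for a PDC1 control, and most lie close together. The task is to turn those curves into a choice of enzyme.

Begin with what a curve measures. In exponential growth, ln(OD) = ln(OD₀) + µt, so the fitted slope is the growth rate µ.

Let E be the rate an enzyme's activity could support, and H the highest rate the rest of the plasmid-bearing cell allows. As a rough model,

µ = min(E, H).

The usual score is µ(candidate)/µ(PDC1). Whenever both enzymes could support more than H, this becomes H/H = 1, however different they are. The lower H is, the more enzymes tie, and the score gives no warning because its denominator is capped too.

We therefore need a reference outside the host. The native enzyme is known to support wild-type growth, so define

recovery = µ(host with PDC1)/µ(wild-type parent).

Low recovery, together with ties among dissimilar enzymes, suggests a low H. Plasmid burden and expression also reduce recovery, so no sharp threshold follows. About a third is worrying, while about two thirds can serve if candidates separate.

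The procedure follows from this.

1. Grow the parent, the empty-vector host and the PDC1 host in one assay medium, and calculate recovery. Keep a host that recovers well and distinguishes enzymes.

2. Consider its history. Repeated Cre-loxP can rearrange chromosomes even when every deletion is correct, so start rebuilding in parallel if editing is routine.

3. If the host is suspect, raise H by starting again, since no rescaling can retrieve E from a capped rate. In a healthy parent, preferably the production strain, use Cas9 to delete PDC5, PDC6 and, because aromatic by-products matter here, ARO10. Keep the thiamine regulator THI3. Delete PDC1 last, maintain on ethanol and glycerol, and cure the guide plasmids.

4. Repeat the controls and rank all sixteen anew. If ties persist, measure extract activities to tell similar enzymes from insensitive growth.

5. Measure ethanol and fusel alcohols before choosing, because µ describes neither.

Experimental support is thin, and the model does not identify what lowers H. Compare identical plasmids in both hosts to check it, and confirm the winner at its intended copy number.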